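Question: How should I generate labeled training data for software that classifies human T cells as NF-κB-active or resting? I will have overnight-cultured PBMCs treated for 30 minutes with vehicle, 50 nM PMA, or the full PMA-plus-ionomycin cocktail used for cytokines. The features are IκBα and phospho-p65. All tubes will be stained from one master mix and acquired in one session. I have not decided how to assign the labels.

Best answer: Batch differences between classes are the usual concern, but one staining mix and one session largely take care of that.

The subtler issue is that your treatments look like none, some and all, a ranking taken from a later biological outcome than the one being classified. When an outcome requires two inputs, one input may produce very little of it and yet switch on its own branch in every cell.

The cocktail is "full" with respect to cytokine production. Your features report an earlier event, which PMA probably triggers by way of protein kinase C and IκB kinase. If you treated the PMA tube as a mixture and split it at a threshold, you would label the less shifted responders as resting, and train the software to undercount activation.

In these conditions PMA alone turns on NF-κB in essentially all T cells, so label by treatment within the CD3 gate: vehicle is resting and PMA is active. First confirm for each donor that the whole population moves down in IκBα and up in phospho-p65. Keep events that overlap vehicle, since a complete shift need not give complete separation. If a large, distinct subset stays put, check reagent, temperature and fixation before using that sample. You can label B cells the same way, but monocytes lack a robust PMA response, so their active examples should come from 100 ng/mL ultrapure LPS.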